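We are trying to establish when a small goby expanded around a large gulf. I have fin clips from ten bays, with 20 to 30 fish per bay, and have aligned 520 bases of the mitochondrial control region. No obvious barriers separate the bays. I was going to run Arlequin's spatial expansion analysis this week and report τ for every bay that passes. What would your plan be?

Look at the curves before trusting a pass. Given two nonzero mismatch peaks, the model can pass while fitting just the dominant one, giving bays with one history conflicting dates.

Plot observed against expected differences for each bay, then pool the bays and check that the pooled peaks recur locally. One consistent, well-fitted peak justifies τ with its bootstrap interval. If two recur, avoid averaging, simulate both one and two spatial expansions, and see which reproduces your plots. Date supported peaks separately and provisionally, since secondary contact can resemble repeated expansion.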